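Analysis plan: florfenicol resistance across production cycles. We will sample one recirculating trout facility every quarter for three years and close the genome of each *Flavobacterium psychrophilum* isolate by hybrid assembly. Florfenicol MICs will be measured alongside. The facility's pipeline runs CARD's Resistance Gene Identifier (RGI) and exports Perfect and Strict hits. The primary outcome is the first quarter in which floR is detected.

The standard export could put that date too late or give none at all. The online RGI of 2023–2024 classes a full-length floR variant from this species, about 99% identical to the reference protein, as Loose, because it scores roughly 1% under the bitscore cutoff of 750. Unless close matches are nudged to Strict, the export omits it.

Before analysing the series, we will run a public assembly carrying this 413-amino-acid variant through the facility's settings, `rgi main --include_loose`, and ResFinder. Detection by only the last two means our settings conceal it.

In that event, our first try will be to retain Loose hits with at least 80% protein identity and 80–120% of the reference length, confirming that each alignment covers most of the reference. The other Loose hits in this species lie below 70% identity. We will cross-check every assembly in ResFinder, keeping imperfect matches, and tabulate calls against MICs, since finding a sequence does not show that it functions.

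We will date floR's first appearance from the standard export only if that export recovers the known carrier's gene.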